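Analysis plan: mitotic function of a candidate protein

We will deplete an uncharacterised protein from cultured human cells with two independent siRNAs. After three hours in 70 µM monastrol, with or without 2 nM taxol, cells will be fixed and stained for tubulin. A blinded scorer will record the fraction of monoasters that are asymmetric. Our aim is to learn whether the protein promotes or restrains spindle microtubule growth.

A taxol-rescued rise in asymmetry will be reported as involvement in spindle microtubule dynamics, direction undetermined. Although usually read as loss of a growth restraint, it can also follow loss of an assembly promoter.

Direction will come from spindle regrowth after an hour on ice, including time zero, and from tubulin polymerisation with purified protein. Slower regrowth after depletion plus enhanced polymerisation will indicate a promoter, and the reverse an inhibitor. Disagreement will leave the role open.

Because evidence for this caution is limited and laboratories differ, we will check whether our aster scores match these assays.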